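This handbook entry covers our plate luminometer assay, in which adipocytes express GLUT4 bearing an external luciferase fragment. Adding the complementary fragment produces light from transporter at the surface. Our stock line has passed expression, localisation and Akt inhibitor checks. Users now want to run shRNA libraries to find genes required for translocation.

Benchmark against parental cells first, because reporters passing these checks can overlook gene depletion. Evidence covers one construct, so test ours.

1. Deplete ten known regulators comparably in both lines, providing effects to detect.
2. Measure luminescence, parental surface GLUT4 and both lines' endogenous surface transferrin receptor, which controls for line differences.
3. Divide by non-targeting controls and regress reporter-line on parental responses. Require slopes near one with replicate-level scatter. Flatness for GLUT4 alone implicates the reporter.
4. Repeat important negatives in parental cells, since unchanged light cannot exclude a native defect.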